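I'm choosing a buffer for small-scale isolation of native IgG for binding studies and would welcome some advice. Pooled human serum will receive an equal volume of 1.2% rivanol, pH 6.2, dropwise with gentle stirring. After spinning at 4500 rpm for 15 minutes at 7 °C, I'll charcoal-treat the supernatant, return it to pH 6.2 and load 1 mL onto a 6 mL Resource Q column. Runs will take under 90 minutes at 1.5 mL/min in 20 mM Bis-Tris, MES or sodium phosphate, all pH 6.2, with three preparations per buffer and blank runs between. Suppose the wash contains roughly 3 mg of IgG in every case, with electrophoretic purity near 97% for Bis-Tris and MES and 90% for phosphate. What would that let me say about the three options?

You could say that all three buffers recover about the same amount of IgG, and that Bis-Tris and MES give a cleaner product than phosphate, provided the gap holds across your triplicates. Going from 90% to 97% purity cuts contaminating protein roughly threefold. Nothing here separates Bis-Tris from MES.

At pH 6.2, most IgG is positively charged and passes through the anion exchanger, while more acidic proteins bind. Phosphate gives a higher ionic strength at the same molarity, and its divalent form competes well for the resin, so weakly held proteins such as transferrin can slip into the wash. The yield is also sensible. Your load represents about 0.5 mL of serum, or roughly 5 to 6 mg of IgG, making recovery about 50 to 60%.

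Since this is for binding studies, I considered whether the handling might aggregate the antibody. That usually takes foaming, heat, high protein concentration or a pH below about 4. Your IgG is dilute, gently stirred and only briefly in contact with charcoal and resin, and a dilute buffer near pH 6 is close to the conditions commonly chosen for storing antibodies. There is no reason to expect enough aggregation to change the comparison.

Either of the cleaner buffers will serve. I would pick Bis-Tris, because a cationic buffer does not bind to the Q resin and so helps keep the column pH steady.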